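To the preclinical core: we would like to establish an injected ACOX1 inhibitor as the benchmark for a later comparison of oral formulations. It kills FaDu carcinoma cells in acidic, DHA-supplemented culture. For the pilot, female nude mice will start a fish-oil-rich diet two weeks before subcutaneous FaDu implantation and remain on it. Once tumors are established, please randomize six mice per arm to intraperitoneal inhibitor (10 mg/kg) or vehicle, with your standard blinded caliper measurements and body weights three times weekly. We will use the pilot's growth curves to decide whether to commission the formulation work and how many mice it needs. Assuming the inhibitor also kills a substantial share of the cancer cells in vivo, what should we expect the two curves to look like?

Your inhibitor kills FaDu cells when they are acidic and supplied with DHA. The diet should provide the DHA, but acidity will vary within each tumor, generally being strongest far from working vessels. The tempting forecast is a rising vehicle curve with a treated curve that flattens or falls away from it.

Imagine, though, that the curves come back superimposed after a well-run pilot. Poor drug exposure cannot explain it, because we are assuming substantial killing. Fish oil might slow both arms, but established FaDu tumors should still grow enough to leave room for a difference. Six mice per arm could obscure a modest effect, though hardly a dramatic regression.

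The stronger explanation lies in which cells die and what happens to them afterwards. The vulnerable cells should sit mostly in poorly perfused regions, where they already contribute little to growth. The better-supplied cells that drive expansion are the likeliest to be spared. Meanwhile, dead tissue inside a tumor clears slowly, and calipers count it just as they count living tissue. A treated tumor could therefore contain far fewer live cells while measuring almost the same.

I think that outcome is likely, since it follows from the selectivity you are trying to exploit. Acidity can extend to the growing edge, and killing there would slow expansion, but your culture result gives no reason to count on it. Overlapping curves could then lead you to abandon an active compound, or to size the formulation study around a difference that is mostly noise.

Expect both curves to rise and largely overlap, with at most a modest, late lag under treatment. I am moderately confident of that, and more confident that you will not see regression. Add one measurement before commissioning anything: blinded histology of viable and necrotic area across whole sections, from both arms collected on the same day. Base the decision and the mouse numbers on the resulting viable tumor burden.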